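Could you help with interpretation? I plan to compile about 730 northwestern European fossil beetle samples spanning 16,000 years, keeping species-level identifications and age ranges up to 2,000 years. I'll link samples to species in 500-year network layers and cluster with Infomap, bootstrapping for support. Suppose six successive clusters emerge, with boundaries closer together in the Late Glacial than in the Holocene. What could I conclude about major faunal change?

The step I would examine first is the binning, since it determines which samples share a layer. Changing the width or starting point could move a boundary by roughly one bin, or merge a brief phase with its neighbour. However, six clusters across 32 layers average over five layers each, and Infomap groups them through shared species. A uniform grid has no inherent reason to crowd boundaries into the Late Glacial. If anything, it would hide rapid changes there. Rerunning with shifted and wider bins would show which dates are firm, something bootstrapping alone does not test.

Admitting age ranges of up to 2,000 years also does more than enlarge the dataset, because one sample can contribute to four or five layers. That makes neighbouring layers more alike and blurs transitions. To create your contrast, Holocene dating would have to be so much poorer that it erased several major turnovers. That is unlikely, particularly since Late Glacial dates are generally no more precise.

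Finally, compiling sites brings their geography and deposit types along with their beetles. Later Holocene samples often include archaeological deposits rich in species associated with people, so a late boundary could partly reflect what was excavated. Check that one using natural deposits alone. This is much less able to explain replacements between cold-adapted and temperate faunas, which species-level identifications capture well.

Provided the clusters have good bootstrap support, you could conclude that the sampled fauna passed through six broad successive assemblages, separated by five major transitions, and that major reorganisations were more frequent in the Late Glacial than in the Holocene. That fits the large climatic swings of deglaciation followed by relative stability. Treat boundary dates as approximate, to roughly 500 to 1,000 years. The clustering alone does not establish how abrupt each change was or what caused it.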